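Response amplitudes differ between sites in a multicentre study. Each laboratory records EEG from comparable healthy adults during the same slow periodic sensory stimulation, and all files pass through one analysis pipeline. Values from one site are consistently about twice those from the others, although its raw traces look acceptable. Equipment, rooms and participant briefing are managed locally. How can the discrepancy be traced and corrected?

A consistent twofold difference suggests scaling or referencing. Compare the tagged peak with background EEG across sites.

If both double, check gain, export units and the reference. Record one known signal at the tagging frequency through every system and the pipeline, then correct conversions and re-reference identically. If only slow frequencies differ, compare acquisition high-pass filters, since the other sites may be attenuating the response.

If only the peak doubles, measure the delivered stimulus and compare briefings, because attention or movement can enlarge it. Standardise both. If the pipeline sums harmonics, ask whether that site's participants rate continuously, which can add harmonic peaks. If so, compare the fundamental alone across sites. Extra slow noise suggests a warm room and sweating.

Failing that, record a few volunteers at both sites, swapping equipment. Rescale only for a demonstrated calibration error. Otherwise, model site and report results with and without it.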